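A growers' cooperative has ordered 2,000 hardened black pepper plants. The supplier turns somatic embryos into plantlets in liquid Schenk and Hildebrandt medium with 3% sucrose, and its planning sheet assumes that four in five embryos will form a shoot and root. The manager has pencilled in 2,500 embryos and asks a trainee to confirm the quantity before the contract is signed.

**Will 2,500 embryos fill the order?**

Probably not. Conversion on sucrose leaves weak taproots, so expect only about half the plantlets to survive hardening, even after charcoal rooting.

**What should change first?**

Swap all the sucrose for 3% glucose in the hormone-free conversion liquid. The resulting thick taproots allow direct potting with few deaths.

**How should the quantity be set?**

Use 2,000 ÷ (conversion fraction × survival fraction). Evidence is limited and greenhouses may be harsher, so measure both fractions locally with at least three flasks per sugar.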